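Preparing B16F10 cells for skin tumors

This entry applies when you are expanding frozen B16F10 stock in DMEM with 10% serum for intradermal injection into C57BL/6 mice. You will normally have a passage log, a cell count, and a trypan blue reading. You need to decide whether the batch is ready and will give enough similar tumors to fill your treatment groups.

1. Split first at 50–60% confluence and **remain below 80% throughout all three to five passages**. Crowding makes cells dark, dendritic, and poorer at forming tumors.
2. Examine every pellet. **Keep gray or white cultures, and replace black ones from the freezer, whatever their viability.** Although black seems natural for melanoma, it signals overgrowth that dye exclusion cannot reveal.
3. Confirm at least 95% viability, chill the cells on ice, and use them within an hour, because they deteriorate while waiting.
4. Choose seven- to nine-week-old mice without gray or black shaved skin, since skin with active hair growth tends to leak.
5. Deliver 2 × 10^5 viable cells, and check that the bleb moves with the skin to confirm depth.
6. Expect tumors above 2 mm in over 90% of mice on day 4. Under a rule fixed beforehand, exclude smaller tumors before allocation, because they usually stay small.

Step 2 draws on just one laboratory's observations. With another medium or subline, use a sparse culture as your color reference and check shade against tumor size first.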